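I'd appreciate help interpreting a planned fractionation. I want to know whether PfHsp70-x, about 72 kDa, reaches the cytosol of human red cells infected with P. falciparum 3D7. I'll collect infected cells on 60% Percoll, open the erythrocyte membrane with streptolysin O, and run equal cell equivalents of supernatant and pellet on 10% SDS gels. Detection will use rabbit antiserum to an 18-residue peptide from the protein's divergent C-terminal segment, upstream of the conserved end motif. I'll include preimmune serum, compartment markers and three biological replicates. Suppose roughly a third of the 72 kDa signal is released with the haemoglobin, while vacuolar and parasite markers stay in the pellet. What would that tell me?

Let's start with what streptolysin O needs. It became a standard tool on mammalian cells, where it relies on an accessible, cholesterol-rich plasma membrane and spares internal compartments. Our infected red cells still offer that outer membrane, and pores of roughly 30 nm easily pass a 72 kDa protein. The extra requirement is that the parasitophorous vacuole survives, since Percoll enriches mature stages and late schizonts can be leaky. But leakage sufficient to release a third of our signal would also visibly release a soluble vacuolar marker such as SERP, and our markers stay in the pellet.

Could we be seeing the red cell's own Hsp70? It would run alongside and leave with the haemoglobin. However, our immunogen is a short, divergent peptide that omits the shared end motif, so cross-reaction strong enough to supply a third of the signal is unlikely. A lane of uninfected cells would confirm this cheaply, which preimmune serum cannot do.

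We would conclude that PfHsp70-x is exported beyond the vacuole, with roughly a third recoverable in the host cytosol fraction at these stages. The remainder could be in the vacuole, inside the parasite, or exported but attached to retained structures, so total export may be somewhat higher.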